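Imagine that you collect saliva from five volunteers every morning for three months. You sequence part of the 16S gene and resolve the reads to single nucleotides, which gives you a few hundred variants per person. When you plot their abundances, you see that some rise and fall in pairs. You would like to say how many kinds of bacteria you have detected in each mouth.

A bacterium can carry several different 16S copies, so you might count any pair with a steady ratio as one organism. But two species living side by side can track each other within counting noise. And real copies can show a wandering, autocorrelated ratio when strains carrying them in different proportions trade places.

So let correlation within each person, in both counts and proportions, give you only a shortlist. Classify both sequences against a curated oral reference. Then comes the step that decides: BLAST both against whole genomes of the assigned taxa and their close relatives.

Do both match exactly, at separate loci in one genome? If they covary tightly, merge them, even with some drift. Does each match its own taxon closely and the other's genomes far worse than the roughly 1% or less that usually separates copies? Count two, however flat the ratio. Are they close, but never found together? Give both counts, since assemblies lose copies and your volunteer's strain may be unsequenced.

This procedure has had little testing, so when a decision really matters, sequence isolates from that mouth.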